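An eye specialist would naturally trust a gap that appears in every slice of an optical scan. However, conventional scanners detect only one polarization of light, and collagen can alter polarization enough to make intact tissue look missing. Every slice inherits that limitation. Only a measurement free of it can test the gap.

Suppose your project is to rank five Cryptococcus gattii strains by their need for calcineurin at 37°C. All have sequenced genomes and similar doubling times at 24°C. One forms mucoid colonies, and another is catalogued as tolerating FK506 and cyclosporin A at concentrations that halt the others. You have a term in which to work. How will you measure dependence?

The catalogue entry offers two readings that pass through one bottleneck, where a single fault would distort both.

| Eye scan | Fungal strain |
|---|---|
| Different slices | Drugs with different binding proteins |
| All need matching polarization | Both need effective inhibition inside the cell |
| Tissue seems absent | Dependence seems absent |
| Polarization-independent imaging | Gene deletion |

Ranking by drugs would therefore risk placing the tolerant strain too low. The match is imperfect in two ways. The optical cause is known, whereas incomplete inhibition is only probable, and deletion leaves a further trap in the choice of medium.

Expect the tolerant strain to suffer more from deletion than from either drug. Obtain two independent catalytic-subunit mutants in every background, and spot fivefold dilutions beside their parents. After 48 hours at 37°C, losing three spots means roughly a 125-fold reduction, allowing for any defect at 24°C. Finalise the ranking only after triplicate liquid growth curves, because mutants that outperform others on agar can lose that lead in shaken culture.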